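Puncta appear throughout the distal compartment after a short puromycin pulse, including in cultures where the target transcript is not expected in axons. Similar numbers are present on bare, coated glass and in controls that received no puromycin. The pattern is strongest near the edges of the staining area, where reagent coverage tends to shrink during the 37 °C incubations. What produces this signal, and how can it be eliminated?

The signal is almost certainly nonspecific PLA background caused by reagents drying during the 37 °C incubations. As the liquid retreats, probes and amplification reagents concentrate and stick to the surface, leaving spots that resist washing. Their presence on bare glass and without puromycin shows that they do not report translation, and the edge pattern points to evaporation.

I would make these changes together on the next run:

- Use a sealed, prewarmed box lined with wet tissue for every incubation, particularly the long amplification step. A dry oven or an open slide warmer is the usual culprit.
- Cover the whole area generously, with at least 40 µl per square centimetre. Keep the slide level and use a hydrophobic barrier, or invert the coverslip onto a drop on Parafilm. If the device is still attached, keep the channels and both reservoirs of each compartment filled.
- Exchange solutions one sample at a time, with the next mix ready, so that the glass never dries after aspiration.
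- Wash in large volumes of room-temperature buffer for the full recommended times, including the final washes after amplification.

You can test the fix without using neurons. Process two coated, cell-free coverslips with the full protocol, one as before and one sealed with ample reagent. A clean second coverslip confirms drying.

If evenly scattered puncta remain, the next suspect is antibody or probe sticking to the coating, as readily happens with polylysine. Run another blank without primary antibodies. If that is clean, spin the primaries to remove aggregates and dilute them a further two- to fourfold. If it is still spotted, block for a full hour, use the kit's antibody diluent and try fresh probes.

Repeat the affected experiment, since background this uneven cannot be subtracted reliably. The assay is ready when the glass is nearly empty and puncta within an axon marker mask fall sharply without puromycin or after anisomycin pretreatment (40 µM for 30 minutes).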